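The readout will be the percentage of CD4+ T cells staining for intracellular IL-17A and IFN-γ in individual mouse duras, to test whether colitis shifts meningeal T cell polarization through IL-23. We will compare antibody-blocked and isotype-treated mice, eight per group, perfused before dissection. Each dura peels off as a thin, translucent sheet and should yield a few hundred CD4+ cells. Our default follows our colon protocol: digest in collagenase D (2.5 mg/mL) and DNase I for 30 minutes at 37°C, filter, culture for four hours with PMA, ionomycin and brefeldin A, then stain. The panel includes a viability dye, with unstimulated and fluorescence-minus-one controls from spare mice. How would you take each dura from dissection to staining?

I will be counting cells that survive isolation, respond to PMA and ionomycin, and retain enough cytokine to stain. A polarized cell that dies or stops responding along the way is invisible to me.

Numbers are tight. With 300 CD4+ cells, a 5% population would give 15 events and about 25% counting error. Eight mice per group could reveal a large shift, but I cannot afford much loss, and pooling would cost me replicates.

Perfusion limits blood contamination, and the spare mice let me set gates without splitting experimental samples. Collagenase D is low in contaminating protease activity, and any serious loss of CD4 staining from enzyme or PMA should already be evident in the colon protocol.

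I am less comfortable with the order of steps. Digestion stresses cells and releases ATP and NAD, to which tissue-resident T cells can be particularly sensitive. I would then ask a tiny, freshly digested population to endure four hours of strong stimulation. The colon supplies enough cells to absorb losses, but a dura may not. The viability dye excludes dead cells without telling me what they would have made, and a live, unresponsive cell looks like a true negative. Neither unstimulated nor fluorescence-minus-one controls would reveal this. Treating both groups alike does not protect me either, since both could sit near the floor and hide an IL-23 effect.

Do I need a suspension before stimulating? Thick colon tissue presents a diffusion barrier, but the dura is a translucent sheet. Small, membrane-permeant drugs should cross tens of micrometres in minutes, and oxygen should be adequate. The cells could therefore make their cytokine in place, before digestion can impair the response. Brefeldin A is reversible, so it would need to remain present afterwards, and cells that crawl out would need collecting. Recovery of activated cells is still unmeasured, so I will first compare both orders on halved spare duras, pooled for adequate counts, looking at live CD4+ yield and cytokine-positive events.

My plan is to put each intact dura straight into medium with PMA, ionomycin and brefeldin A for four hours. I will then digest for 30 minutes in collagenase D and DNase I with brefeldin A present, combine the digest with cells from the culture medium, filter once, stain for viability and surface markers, and fix and permeabilize for cytokine staining.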